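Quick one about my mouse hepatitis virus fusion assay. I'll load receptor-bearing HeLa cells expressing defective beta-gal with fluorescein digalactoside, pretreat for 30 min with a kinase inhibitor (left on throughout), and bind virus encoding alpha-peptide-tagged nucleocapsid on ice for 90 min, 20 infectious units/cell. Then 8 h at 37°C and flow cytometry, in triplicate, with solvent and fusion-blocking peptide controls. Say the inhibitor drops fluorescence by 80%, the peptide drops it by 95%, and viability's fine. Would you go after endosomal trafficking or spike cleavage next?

Neither yet, because an 80% drop at 8 h wouldn't show that the inhibitor acts on entry.

What worries me is where the alpha peptide comes from. Your virus encodes the tagged nucleocapsid, and 8 h covers most or all of an MHV replication cycle. By then, newly made nucleocapsid should far exceed what came in, even at 20 infectious units per cell, and it will complement the beta-gal too. Since the drug stays on throughout, inhibiting translation or RNA synthesis could give you that drop with fusion untouched. The peptide control can't separate these possibilities, because blocking entry also prevents all later synthesis, and cells can stay viable while replication is suppressed.

I'd shorten the 37°C step to roughly 90-120 min and include cycloheximide in all arms, so that only incoming nucleocapsid counts. Also try adding the inhibitor 2 h after warming in your 8 h format. If late addition still works and the short assay is unaffected, follow replication. If inhibition persists in the short assay, and the drug spares binding and the reporter itself, I'd look at trafficking first.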